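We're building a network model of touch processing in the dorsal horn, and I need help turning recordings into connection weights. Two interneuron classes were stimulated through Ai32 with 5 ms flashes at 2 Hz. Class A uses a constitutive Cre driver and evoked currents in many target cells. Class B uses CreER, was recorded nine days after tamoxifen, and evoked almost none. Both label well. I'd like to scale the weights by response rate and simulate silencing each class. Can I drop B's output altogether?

Keep B's weight as unknown, and repeat its recordings at least three weeks after induction. At nine days, its photocurrent may be only a few tens of picoamps, often too little for a brief flash to trigger spikes. A zero weight would guarantee that silencing B does nothing in your model, whatever its real role.

First, establish B's waiting period, because the three-week figure derives from one driver. Chart peak photocurrent against days after tamoxifen, using 500 ms illumination at −70 mV. Even after waiting, B may have smaller currents than A.

Next, determine firing probability and jitter from rest in both classes at 0.1, 2 and 10 Hz on your mapping rig. Constitutive expression does not ensure that A follows 2 Hz, so its weight could also be too low.

Then remap at a rate both follow, beginning with ten 5 ms flashes spaced ten seconds apart. Base direct weights on short, consistent latencies, supported by tetrodotoxin plus 4-aminopyridine. Count nonresponding targets only after confirming presynaptic spikes. Meanwhile, run the simulation across a broad range of weights for B.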